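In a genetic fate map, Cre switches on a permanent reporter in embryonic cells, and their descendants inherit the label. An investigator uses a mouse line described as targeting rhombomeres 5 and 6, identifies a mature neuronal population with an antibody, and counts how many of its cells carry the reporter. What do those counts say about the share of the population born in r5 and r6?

The natural first move is to take the fraction labeled by TgHoxa3-Cre as that share. Consider, however, how the fraction arises.

For each animal, define F as reporter-positive, marker-positive cells divided by all marker-positive cells. Let a, b and c be the shares born in r5, rostral r6 and caudal r6. Assume complete recombination within each domain, no late Cre expression and no contribution from r3, which Egr2-Cre also labels.

Each driver then sums the territory it covers:

F(Egr2-Cre) = a

F(TgHoxa3-Cre) = a + b

F(MafB-Cre) = a + b + c

TgHoxa3-Cre misses caudal r6, so it can return zero even when c equals one. An r5 control contains no c term and cannot reveal the omission.

Therefore, cross all three drivers separately to one reporter. MafB-Cre estimates the total, and subtraction gives the parts:

b = F(TgHoxa3-Cre) − F(Egr2-Cre)

c = F(MafB-Cre) − F(TgHoxa3-Cre)

Mosaic recombination or late MafB-Cre activity can distort these differences, so check both. The boundaries rest on limited evidence, so map them in matched E11.5 embryos before excluding r5/r6.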